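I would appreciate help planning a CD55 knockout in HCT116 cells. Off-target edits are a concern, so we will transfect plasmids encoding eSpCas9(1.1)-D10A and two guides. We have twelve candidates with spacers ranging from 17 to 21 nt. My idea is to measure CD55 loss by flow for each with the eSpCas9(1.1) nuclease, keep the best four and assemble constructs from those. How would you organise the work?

The main change I would make is to choose among pairs, using the nickase, before discarding any guide for poor cutting. Guides that are weak with eSpCas9(1.1) can be effective in D10A pairs in plasmid-transfected human lines. A weak 21-nt guide can even be in the top pair, so keeping only four could cost you your best option. The two selection schemes have not been formally compared, but the plan below keeps your nuclease winners in contention as well.

1. Verify each target and PAM in your HCT116 stock. Replace guides that lack either or are not expressed.
2. Use your nuclease experiment to identify efficient cutters. These will serve as partners.
3. List pairs on opposite strands with outward PAMs and spacing up to roughly 100 bp. Wherever you can, join each weak guide to an efficient one. Include pairs of efficient guides too, but don't expect two weak guides to rescue each other.
4. Test them with eSpCas9(1.1)-D10A. For pairs containing a 17-nt spacer, use Sniper-Cas9-D10A, which copes better with that length. It is less specific with full-length guides, and neither enzyme eliminates off-target cutting. Avoid substituting nickases made from SpCas9-HF1, evoCas9 or xCas9-3.7, which give weaker pairs than ordinary D10A.
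5. Alongside, transfect each weak guide with nuclease, every guide singly with nickase, a non-targeting control and a pair known to work. Hold total DNA constant throughout.
6. Keep a weak guide when its pair yields clearly more CD55-negative cells than its nuclease sample and both single-nick samples. This establishes that pairing rescues it, while leaving the reason open.
7. When a pair falls short, look at the known pair. If that failed too, troubleshoot transfection and staining. If it worked, try a new partner, Sniper-Cas9-D10A or ordinary D10A, and redesign if those fail.
8. Rank all retained pairs by CD55 loss, and take the leader into production with the same nickase you used to score it.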